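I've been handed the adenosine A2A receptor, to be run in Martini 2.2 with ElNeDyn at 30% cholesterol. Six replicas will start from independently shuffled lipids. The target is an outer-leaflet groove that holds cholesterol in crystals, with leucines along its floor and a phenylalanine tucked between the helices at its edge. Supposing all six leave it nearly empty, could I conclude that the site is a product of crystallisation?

An unlucky starting arrangement of lipids is the obvious objection, and six independent shuffles answer it. What they don't vary is the model, which enforces the protein's skeleton and leaves its surface to find its own shape. Anything left free like that can drift to a position the model wrongly favours. It can do so in every repeat, and a check on the skeleton will pass each time.

Here the springs join backbone beads only, so nothing in the network keeps my phenylalanine tucked in. Lying across the groove, it would probably exclude cholesterol, and I'd blame the crystal for a defect in my simulation. Such a flip considerably alters cholesterol binding in monoamine transporters, but the evidence covers one tyrosine position. For this receptor it is a suspicion, and I can't assume the direction either.

An empty groove therefore means little until I've compared its side chains with the atomistic structure. I'll measure each bulky residue's distance from its tip to a core backbone bead, sort the frames into native and flipped, and compute occupancy for each set. If the groove stays intact, weak binding may be real. If a ring turns outward, I'll confirm that it stays inward atomistically. Should that artificial flip change occupancy, or leave too few native frames to tell, I'll rerun from the correct orientation with that residue restrained throughout production.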